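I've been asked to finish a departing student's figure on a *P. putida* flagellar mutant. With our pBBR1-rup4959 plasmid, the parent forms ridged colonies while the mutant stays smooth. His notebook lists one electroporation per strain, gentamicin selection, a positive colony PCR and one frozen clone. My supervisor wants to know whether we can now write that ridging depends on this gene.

I can't write that yet. His PCR shows that one stretch of DNA is present, which doesn't tell me the cyclase works. These plasmids have reportedly rearranged after electroporation but not after conjugation. The evidence is thin, but our entire claim hangs on one clone that I can easily test.

First I'll extract its plasmid and send it for whole-plasmid sequencing with our stock. Meanwhile I'll grow the clone without gentamicin, find sensitive colonies, and confirm by extraction that the plasmid has gone.

The decisive step is putting a good copy back by triparental mating. I'll filter-mate the cured strain overnight at 30°C with the donor and a pRK600 helper, then select with gentamicin and nitrofurantoin, each at 100 µg/mL. The parent and empty vector get the same treatment. I want at least 50 exconjugants apiece, examined under magnification after two days.

Should ridges return throughout, his plasmid was probably defective. Should smoothness persist, the cause is likely chromosomal, and I'll write the sentence once restoring the flagellar gene restores the ridges.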